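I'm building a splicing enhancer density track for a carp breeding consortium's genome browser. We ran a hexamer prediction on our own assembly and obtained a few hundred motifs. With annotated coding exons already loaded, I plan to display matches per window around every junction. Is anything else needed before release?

First check that your motifs favour the amino acids enriched near carp junctions. Fit each amino acid's frequency against distance across codons 2 to 34, then rank-correlate the slopes with its codons' overrepresentation in your hexamers. The correlation should be negative. Check base composition too, since many verified enhancers are rich in A and low in C. Native predictions can fail both checks, as zebrafish's do, and your track could then highlight the wrong regions. If yours fail but carp slopes match human slopes, retest with human and shared hexamers, labelling those tracks as unvalidated in fish.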